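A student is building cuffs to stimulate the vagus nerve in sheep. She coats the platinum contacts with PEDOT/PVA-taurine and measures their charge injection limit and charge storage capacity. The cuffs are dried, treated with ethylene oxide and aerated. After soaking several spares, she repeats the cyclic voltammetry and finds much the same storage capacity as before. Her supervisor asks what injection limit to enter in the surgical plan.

**Question 1. Can she enter her original figure?**

No. Drying followed by ethylene oxide is likely to have reduced the injection limit, so that figure may overstate safe charge. Her voltammetry does not settle the matter, because charge available during a slow sweep need not be available during a brief pulse.

**Question 2. How does she obtain the right figure?**

She pulses the sterilised, fully rehydrated spares in buffered saline, using her original charge-balanced biphasic waveform. Polarisation is the voltage ending the cathodic phase minus the immediate access voltage. She finds the current that brings it to −0.6 V against Ag/AgCl, multiplies by phase width and divides by geometric area. This becomes her pre-implant baseline, and she checks polarisation again on the nerve.

**Question 3. Could she just deduct a standard percentage?**

No such percentage is established, and the sparse evidence supports only a likely direction. She should average each cuff's contacts and divide its new limit by its old one. Cuffs that are only dried and rehydrated would reveal how much drying contributes.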